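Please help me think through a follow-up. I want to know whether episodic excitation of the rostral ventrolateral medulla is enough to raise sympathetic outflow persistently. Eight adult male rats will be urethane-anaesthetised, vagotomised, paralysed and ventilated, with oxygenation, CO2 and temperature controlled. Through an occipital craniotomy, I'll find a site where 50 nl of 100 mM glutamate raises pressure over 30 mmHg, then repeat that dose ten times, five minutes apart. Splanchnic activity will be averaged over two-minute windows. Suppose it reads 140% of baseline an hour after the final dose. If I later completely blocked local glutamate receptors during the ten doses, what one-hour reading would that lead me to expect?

Each injection gives us two things: glutamate receptor activation and a small physical disturbance. Blockade removes only the first, so we need to ask how much of the 40-point rise could come from the second.

Could the pipette and repeated fluid delivery irritate the medulla enough? We deliver 500 nl in total, but in ordinary 50 nl portions with five minutes to disperse, and neutralised 100 mM glutamate is not an extreme osmotic load. Vehicle injections of this size usually have small, brief effects, and substantial damage to these neurons would tend to lower sympathetic drive. For injury to explain our reading, it would have to sustain strong excitation for an hour after the last dose. That is possible but unlikely, and a matched vehicle series would measure it. With gases and temperature controlled and anaesthesia steady, drift of that size is also unlikely.

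We should also ask whether the blocker moves the baseline. In anaesthetised rats, blocking glutamate receptors in this region generally changes resting sympathetic activity little, although it interrupts several reflexes. We would locate the site first, let that response settle, and check the baseline before and after the blocker. Complete blockade must include metabotropic as well as ionotropic receptors, so kynurenate alone would not meet your assumption.

With that complete block, we should expect a one-hour reading of roughly 100% of baseline, meaning little or no lasting rise. The acute pressor responses to the ten doses should disappear too. That would support the reading that episodic glutamate receptor activation at this site is enough to induce the persistent increase.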